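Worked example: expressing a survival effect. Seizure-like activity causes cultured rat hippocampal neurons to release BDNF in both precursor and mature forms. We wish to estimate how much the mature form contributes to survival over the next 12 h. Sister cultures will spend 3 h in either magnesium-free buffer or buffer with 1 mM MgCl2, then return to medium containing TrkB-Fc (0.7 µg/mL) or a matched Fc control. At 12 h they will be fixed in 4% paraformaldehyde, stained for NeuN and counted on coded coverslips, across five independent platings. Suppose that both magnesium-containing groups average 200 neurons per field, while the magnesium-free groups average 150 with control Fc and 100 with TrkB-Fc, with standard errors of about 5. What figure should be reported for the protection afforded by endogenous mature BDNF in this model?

Your magnesium-free treatment costs 50 of 200 neurons per field with control Fc and 100 with TrkB-Fc. The two magnesium-containing groups are equal, so there is no basal toxicity or survival dependence to subtract.

One concern is that proBDNF contains the mature sequence and might also be captured. TrkB favours the mature form, however, and the precursor acts mainly through p75 and sortilin to promote death. Removing some of it would tend to rescue neurons, so it could not readily explain the extra loss. It would make your estimate conservative, and substantially so only if capture were efficient and the precursor were causing much of the death. Nothing here suggests that both hold.

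TrkB-Fc can also bind NT-4 and, more weakly, NT-3. These would have to supply a sizeable share of the protection to change the attribution, which is unlikely when BDNF is the dominant activity-released TrkB ligand in hippocampal neurons.

I would report that endogenous mature BDNF preserves about 50 neurons per field, or 25 percentage points of survival relative to uninjured controls (75% versus 50%). The standard error is roughly 3.5 points for the direct comparison, or 5 if you include the uncertainty in subtracting the magnesium-containing groups. Equivalently, it prevents half of the loss that would otherwise occur. Describe this as the protection sensitive to TrkB-Fc during the 12 h recovery, since that is when the scavenger was present.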